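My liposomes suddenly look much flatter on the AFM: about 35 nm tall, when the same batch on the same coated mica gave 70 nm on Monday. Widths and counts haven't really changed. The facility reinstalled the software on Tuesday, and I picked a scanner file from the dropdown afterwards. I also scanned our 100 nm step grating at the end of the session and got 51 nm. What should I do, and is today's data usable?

You almost certainly loaded the wrong scanner file. The grating reads 51% of its true height, and 35 nm divided by 0.51 is about 69 nm, matching Monday.

- Ask the facility to restore the calibration file for that scanner's serial number, and tell them other users may be affected.
- Rescan the grating, checking both step height and pitch, then remeasure a few liposomes. If the step is still wrong, have Z recalibrated.
- Keep the raw files and multiply today's heights by 1.96, documenting the correction.

The corrected heights should be usable, provided the grating and liposomes were scanned with the same file and Z range. Repeat any stiffness measurements, since the error also affects deflection sensitivity and indentation.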